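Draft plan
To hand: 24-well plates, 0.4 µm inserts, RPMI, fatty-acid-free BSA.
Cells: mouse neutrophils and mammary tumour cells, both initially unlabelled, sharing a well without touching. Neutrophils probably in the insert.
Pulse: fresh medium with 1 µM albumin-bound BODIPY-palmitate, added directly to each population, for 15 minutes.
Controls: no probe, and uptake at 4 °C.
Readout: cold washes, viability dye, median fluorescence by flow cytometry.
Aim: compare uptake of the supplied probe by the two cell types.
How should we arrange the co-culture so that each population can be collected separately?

Mouse neutrophils are small and deformable, but they cannot cross 0.4 µm pores, and neither can the tumour cells. Each population will stay where you put it, so you need no identifying label. The tumour cells will attach well to the well bottom, while the loosely adherent neutrophils can be pipetted out of an insert, which favours the orientation you suggest.

The probe could have been a difficulty if it had to diffuse through the membrane, since the far population would see less during a short pulse. Adding fresh probe medium directly to each removes that problem. Albumin keeps the palmitate soluble and limits losses to plastic, and fresh medium clears away accumulated lipids that would compete. Transfer of label between cell types should be minor over 15 minutes, and disappears if you lift the insert out first. Because many neutrophils will be floating, their medium change means a gentle spin, as aspirating would discard them.

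After the pulse, the two populations take different routes to the cytometer. Neutrophils can go straight into cold washes, but attached tumour cells must be released. Several minutes in warm trypsin would give them alone a chance to export or metabolise the probe, and any albumin or serum present could draw out unesterified label. The size of that loss is uncertain, but it would bias the very comparison you want, and keeping detachment cold largely avoids it.

At the cytometer, your no-probe samples account for the different autofluorescence, the 4 °C samples estimate surface binding, and the viability dye excludes damaged cells. The corrected medians will describe probe retained per cell, which includes the effect of the tumour cells being larger.

Put the tumour cells on the well bottom and the neutrophils in the insert. Separate them just before the pulse, label both in parallel, and release the washed tumour cells on ice with EDTA or a cold-active dissociation reagent, holding the neutrophils in the same solution for the same time.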